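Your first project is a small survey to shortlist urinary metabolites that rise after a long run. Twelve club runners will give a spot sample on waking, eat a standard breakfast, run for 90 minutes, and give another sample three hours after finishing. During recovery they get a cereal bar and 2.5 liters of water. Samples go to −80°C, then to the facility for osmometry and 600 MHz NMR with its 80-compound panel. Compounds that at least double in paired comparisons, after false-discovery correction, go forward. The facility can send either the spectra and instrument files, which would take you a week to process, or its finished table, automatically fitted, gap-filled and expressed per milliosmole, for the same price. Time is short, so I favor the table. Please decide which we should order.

The table saves a week, so it should be ordered unless its processing could create or hide a doubling. Automatic fitting can confuse overlapping peaks, particularly when exercise shifts urinary pH, but this affects particular compounds and is tolerable in a shortlist. Breakfast, the cereal bar and time of day can produce real rises unrelated to running, but these would appear in either product. Freezing treats both samples alike.

The water matters more. Besides replacing sweat, 2.5 liters within three hours may well cause a diuresis, whereas waking urine is usually concentrated. Expressing results per milliosmole is a reasonable correction for compounds that are actually measured. However, dilution also pushes weak signals below the NMR detection limit, and this would happen mainly in the samples taken after the run.

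Those missing values are then gap-filled. The method is unstated, but a common choice is a small fixed concentration, which would be divided by the low osmolality. Assume, for illustration, 800 mOsm/kg on waking and 160 after recovery. A compound unchanged per milliosmole would fall from 20 to 4 µM. If the detection limit were 18 µM and the gap were filled with half that, the table would show 9 against a true 4, a 2.25-fold rise. A compound undetected in both samples could appear to rise fivefold. Because everyone drinks the same amount, such errors could be consistent across runners and pass false-discovery correction.

Heavy sweating might limit the dilution, and the facility might fill gaps more sensibly, so false hits are a risk rather than a certainty. But the finished table, as described, would not reveal which entries were measured, and the error would imitate exactly the result being selected.

Order the spectra and instrument files, a choice that can be made with fairly high confidence. During processing, keep nondetects as upper limits, and advance a compound only when its doubling rests on quantifiable signal after the run.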